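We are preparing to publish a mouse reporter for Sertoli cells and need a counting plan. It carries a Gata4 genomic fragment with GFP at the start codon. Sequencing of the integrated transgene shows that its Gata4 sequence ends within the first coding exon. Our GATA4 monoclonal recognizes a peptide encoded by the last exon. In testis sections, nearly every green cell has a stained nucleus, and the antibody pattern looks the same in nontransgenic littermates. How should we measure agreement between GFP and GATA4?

Use ordinary co-staining with the sections you have. Near-perfect overlap is misleading when native coding sequence remains in frame with GFP and supplies an epitope for the antibody. In that situation the reporter produces both signals, often drawing an apparently nuclear protein into the cytoplasm, and fidelity must be established another way.

Your antibody's epitope is encoded by an exon that the sequenced transgene does not contain. Even if a few early GATA4 residues are attached to GFP, they cannot supply it. The normal nuclear pattern agrees with this, so your channels are separate measurements.

1. Sample tubules systematically from several animals at the age you intend to describe. Choose fields using the nuclear counterstain so that bright GFP does not guide selection.

2. Collect single confocal planes at consistent settings. Use your routine secondary-only and single-label controls, and make sure weak GATA4 nuclei are visible.

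3. Score the channels separately before merging them. Sertoli cytoplasm wraps around germ cells, so assign GFP by the cell body and take care with neighboring nuclei.

4. Record double-positive, GFP-only and GATA4-only cells. Tally tubular and interstitial cells separately, because Leydig cells also express GATA4.

5. Calculate double positives divided by all GFP cells, which tells readers how often a labeled cell contains GATA4. Then calculate double positives divided by all GATA4 cells in each compartment, which tells them how much of that population is labeled.

6. Present both fractions per animal, show their spread, and describe any consistent mismatches.

If both are high within tubules, you can report that GFP tracks GATA4-positive Sertoli cells at that age. Include the epitope location and transgene boundary in your methods so that readers can see why the comparison is valid. You do not need a fusion expression test or a replacement marker.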